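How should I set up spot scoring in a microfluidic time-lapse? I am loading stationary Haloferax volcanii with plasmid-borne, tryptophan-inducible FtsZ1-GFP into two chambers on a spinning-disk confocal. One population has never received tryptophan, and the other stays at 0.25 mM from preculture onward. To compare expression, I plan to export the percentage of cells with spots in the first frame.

Export spot number, size and background-subtracted intensity too, because stationary-phase leak can make those percentages match. Uninduced cells tend to contain multiple small spots, while continuously induced cells contain one about ten times brighter. That ratio is provisional, so check for saturation, then lock laser power and exposure across chambers. Supply fresh medium and revisit at 6, 12 and 18 hours. If cells grow normally, the faint spots should clear by around 12. Single bright foci that remain are probably aggregates, and call for briefer or weaker induction.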